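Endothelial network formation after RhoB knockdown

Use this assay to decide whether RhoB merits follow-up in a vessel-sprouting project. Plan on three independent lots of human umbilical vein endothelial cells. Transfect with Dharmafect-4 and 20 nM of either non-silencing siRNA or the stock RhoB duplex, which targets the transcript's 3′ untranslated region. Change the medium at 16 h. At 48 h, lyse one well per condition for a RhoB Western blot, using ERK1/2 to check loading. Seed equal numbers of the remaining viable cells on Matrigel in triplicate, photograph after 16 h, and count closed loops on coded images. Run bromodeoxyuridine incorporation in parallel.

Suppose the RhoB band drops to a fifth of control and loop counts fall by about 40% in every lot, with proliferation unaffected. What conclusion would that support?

An 80% fall in RhoB protein shows effective knockdown, and a 40% loss of loops in every lot shows a consistent phenotype. Equal seeding of viable cells and unchanged bromodeoxyuridine incorporation make a simple shortage of cells an unlikely explanation.

One concern is that the duplex also silences RhoA or RhoC, both of which influence endothelial shape and movement. Their close similarity to RhoB, however, lies in the coding sequence. The 3′ untranslated regions are divergent, so a duplex directed there is very unlikely to have the extensive complementarity needed to deplete either relative enough to explain the result. RhoA or RhoC activity might adjust after RhoB loss, but that would be a downstream consequence of the intended knockdown.

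A separate possibility is seed-mediated repression of unrelated transcripts, which would recur in every lot because the same duplex is used. This can occur at 20 nM, but it would need to impair network formation substantially while sparing proliferation. With confirmed depletion of a cytoskeletal regulator, an on-target effect is the likelier explanation, and the remaining doubt is acceptable for a decision about follow-up.

The result would support the conclusion that RhoB promotes endothelial network formation on Matrigel, independently of a detectable effect on proliferation, and that it merits follow-up. The next step is a spheroid or bead sprouting assay, since Matrigel networks mainly reflect cell rearrangement. That work should include a second duplex or rescue with the RhoB coding sequence, which naturally escapes this siRNA.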